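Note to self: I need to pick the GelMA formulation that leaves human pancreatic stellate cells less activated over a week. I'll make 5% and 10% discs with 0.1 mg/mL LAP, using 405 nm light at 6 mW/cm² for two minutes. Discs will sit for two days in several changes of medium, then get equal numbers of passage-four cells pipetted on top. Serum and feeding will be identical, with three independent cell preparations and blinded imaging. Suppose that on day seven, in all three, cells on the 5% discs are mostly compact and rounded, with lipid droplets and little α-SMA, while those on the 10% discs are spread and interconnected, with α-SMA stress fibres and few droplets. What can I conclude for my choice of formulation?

Rounded cells with lipid droplets and little α-SMA look quiescent, while spread cells with α-SMA stress fibres look activated. The difference runs the way you would expect for a softer gel, and it appears in three preparations under blinded imaging. On its face, that points to 5%.

If that choice proved mistaken, I would look first at the cure. Your LAP is only 0.01%, and the light dose is modest, so oxygen could leave the gels weakly crosslinked, especially at the 5% surface. Cells might then attach badly, leaving a few rounded, stressed survivors that resemble resting cells. Stressed cells can accumulate lipid too, and replication would simply repeat the artefact.

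How well does that fit, though? Uncrosslinked GelMA should dissolve in warm medium, yet these discs have lasted through two days of soaking and a week of culture with cells on them. The remaining network is still gelatin and carries its own adhesion sites. Had the discs disappeared and left cells on plastic, you would expect spreading. Week-long attachment with retained droplets and low α-SMA is more simply explained by lower activation, although it doesn't establish viability.

Leftover initiator should have washed out, and the cells never saw the curing light, so neither is a persuasive source of injury. Passage-four cells are probably partly activated already, but both gels received the same starting population. Greater cell contact on 10% could reinforce activation, but after equal seeding that is part of what the formulation does.

The conclusion does have limits. Changing concentration alters ligand density and mesh size along with stiffness, so you can't credit stiffness alone, or claim a full return to native quiescence. Your choice doesn't depend on either claim.

Go with 5%, made exactly this way, as the formulation that leaves these cells less activated after a week of surface culture. The one check I would add is a day-seven live/dead stain on both formulations, to confirm that the rounded cells form a healthy attached population. I am fairly confident that they will, and that the choice will stand.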